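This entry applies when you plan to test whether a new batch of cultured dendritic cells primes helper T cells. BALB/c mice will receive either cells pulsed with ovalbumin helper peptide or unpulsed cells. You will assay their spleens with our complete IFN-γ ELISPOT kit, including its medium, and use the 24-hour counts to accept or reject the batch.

Compare kit medium with serum-free RPMI before interpreting any high no-peptide counts. Kit medium can produce these in one immunization group alone, so clean controls do not prove activation in vivo.

1. Supplement RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard sodium pyruvate and penicillin-streptomycin. This supports 24-hour recall without serum.
2. Seed 400,000 splenocytes per well in kit medium with 20 µg/mL ovalbumin peptide. Include no-peptide, irrelevant-peptide and positive controls to assess background, specificity and responsiveness. Freeze the remainder for retesting.
3. Record every mouse's background, since averages conceal affected animals. Uniformly low counts need no change of medium.
4. Otherwise, rerun high- and low-background mice for 24 hours in both media, with and without peptide. Subtraction alone could remove real responders.
5. Troubleshoot according to the pattern. Lost recall calls for checking viability and positive controls. Background in both media calls for investigating handling and in vivo activation. Background in neither points to freezing or the first run.
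6. If only RPMI clears the background and recall remains, record the background as medium-dependent and judge the batch with both groups in RPMI.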